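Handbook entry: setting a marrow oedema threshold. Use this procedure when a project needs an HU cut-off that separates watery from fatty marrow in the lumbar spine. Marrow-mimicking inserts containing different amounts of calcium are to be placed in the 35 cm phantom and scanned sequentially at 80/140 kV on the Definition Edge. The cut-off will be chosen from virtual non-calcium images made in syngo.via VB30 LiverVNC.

1. Switch off the iodine beam-hardening correction. At this size it leaves calcium behind and underestimates it by about a fifth, so dense bone can mimic oedema.
2. Scan calcium standards in the same phantom with the same technique, and fit low-energy against high-energy HU. Don't borrow a slope, because increasing size raises it in sequential scans but lowers it in split-filter scans.
3. Enter that slope as the ratio. This works in phantoms at 50–300 mg/ml, though patient accuracy may be lower.
4. Choose the cut-off only from images processed this way.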